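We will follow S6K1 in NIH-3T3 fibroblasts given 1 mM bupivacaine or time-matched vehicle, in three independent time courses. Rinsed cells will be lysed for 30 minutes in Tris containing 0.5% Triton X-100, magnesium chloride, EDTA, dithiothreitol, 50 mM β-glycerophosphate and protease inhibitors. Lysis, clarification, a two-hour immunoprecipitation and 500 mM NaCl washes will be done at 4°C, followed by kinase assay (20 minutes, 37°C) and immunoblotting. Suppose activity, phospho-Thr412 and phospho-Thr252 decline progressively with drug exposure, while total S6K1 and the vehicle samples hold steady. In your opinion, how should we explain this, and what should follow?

Let's ask whether we could lose these phosphates after lysis. Triton releases phosphatases, dithiothreitol keeps them active, and magnesium supports some of them unless EDTA is in excess. β-Glycerophosphate gives only partial protection. However, we work cold, and the salt washes remove most passengers before the 37°C assay.

Vehicle samples get identical handling, so uniform loss would only lower every signal. To mimic our result, loss in the tube would have to grow with the cells' earlier drug exposure. Rinsing and dilution leave little bupivacaine, so we would need a persistent, drug-induced phosphatase change that acts mainly after lysis. That is possible but unlikely. Triton and salt can also disrupt mTOR complexes, but we are measuring phosphates already on S6K1, and steady total protein argues against degradation or poor recovery.

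So we should conclude that bupivacaine inactivates S6K1 in the cells through net loss of phosphorylation at Thr412, the mTORC1 site, and Thr252, the PDK1 site. Because Thr412 phosphorylation promotes PDK1 docking, one upstream change could explain both. Next we should distinguish reduced kinase input from increased cellular dephosphorylation, starting with phospho-4E-BP1, Akt and AMPK, plus ATP and viability, since 1 mM bupivacaine can impair mitochondria. Lysing those samples directly in hot SDS would also confirm the S6K1 result at little cost.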